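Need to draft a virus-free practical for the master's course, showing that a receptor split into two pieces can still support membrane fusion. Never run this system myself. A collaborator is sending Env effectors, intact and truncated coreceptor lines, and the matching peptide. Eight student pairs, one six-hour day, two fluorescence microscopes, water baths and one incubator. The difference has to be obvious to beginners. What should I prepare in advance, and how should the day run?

I'd use two-colour dye mixing, with green effectors on red targets, so beginners can look for large, double-labelled syncytia.

Rehearse twice, starting a month ahead, because peptide rescue can be weak. Get the collaborator's protocol, confirm the targets express CD4, clear local biosafety approval, and titrate peptide from about 25 to 200 µM. Check that the hold below prevents fusion and improves rescue, as some Envs do well without it. Save images and fixed plates as backups.

The day before, seed CellTracker Orange-labelled targets to reach 70% confluence. Give each pair duplicate 96-well cultures of intact receptor (on a separate plate), truncated alone, truncated plus peptide, and coreceptor-negative cells plus peptide (or maraviroc-blocked intact cells). Label effectors with CellTracker Green that morning.

1. In the first 20 minutes, add about 20,000 effectors per well, together with any peptide, in HEPES-buffered medium.
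2. Hold sealed plates in water baths for two hours, at about 27°C for truncated CCR5 and 18°C for intact, which fuses at lower temperatures. Peptide must be present throughout, because the truncated receptor appears to engage slowly and only once peptide has bound.
3. Spend 30 minutes of the hold on briefing and predictions.
4. Incubate at 37°C for two hours, over lunch, leaving the peptide in.
5. Fix and stain with Hoechst together, allowing 20 minutes.
6. Give each pair 15 minutes to photograph coded wells, taking an hour across both microscopes.
7. Pool counts of double-labelled cells with three or more nuclei, and discuss in the last 20 minutes.

Make truncated receptor with and without peptide the headline comparison, as rescue may fall well short of intact. If it's faint in rehearsal, start cocultures the previous day, including the hold, for students to stain and score.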